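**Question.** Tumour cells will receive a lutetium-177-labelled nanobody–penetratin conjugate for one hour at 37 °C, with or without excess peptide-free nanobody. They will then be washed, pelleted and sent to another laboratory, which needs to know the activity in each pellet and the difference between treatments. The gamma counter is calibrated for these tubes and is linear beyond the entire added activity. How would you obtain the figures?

**Model answer.** Counter saturation is the obvious worry, but no pellet can exceed the linear range.

A subtler issue is the comparison with and without a blocker. Such a difference misleads when it is assigned to one target although two processes have changed. Gadolinium, for instance, blocks both a neuronal sodium leak and, apparently, an opposing current, making the leak look too small. Likewise, free nanobody can reduce a penetratin conjugate's binding on nominally receptor-negative cells, so a claim about receptors would require discounting that drop.

The receiving laboratory, however, asks only how much activity is present. Nonspecific binding may well be displaced, but the activity lost is equally absent from the pellet wherever it would have bound.

I would therefore wash equal numbers of cells identically, count each pellet, subtract counter background, and convert to becquerels at a common reference time. I would report those values and the simple difference between treatments.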